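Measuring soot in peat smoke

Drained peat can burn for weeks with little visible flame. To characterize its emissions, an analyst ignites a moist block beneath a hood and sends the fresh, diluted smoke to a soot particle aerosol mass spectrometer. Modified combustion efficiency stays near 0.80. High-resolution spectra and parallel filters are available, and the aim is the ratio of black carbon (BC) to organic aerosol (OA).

For such smoke, count only C₁⁺ through C₄⁺ as BC. Larger clusters can supply about nine tenths of the cluster signal, probably because the laser chars organics, so a complete sum can be roughly tenfold too high. Even stopping at C₅⁺ fails, since that ion leads the excess. Subtracting laser-off spectra cannot remove what the laser creates.

Fit clusters through C₂₅⁺, resolving C₅⁺ from C₂H₄O₂⁺. Constrain C₁⁺ from C₃⁺ using the calibrant's ratio. With signals in nitrate-equivalent mass, calculate

BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE),

where CE is collection efficiency and RIE is the relative ionization efficiency for those four ions. Divide by OA from the same laser-on periods. If Σ(C₅–C₂₅)/Σ(C₁–C₂₅) approaches 0.9 with prominent C₅⁺, suspect charring.

Support for this cutoff is limited and concerns the ratio rather than absolute mass. Check it for peat against thermal-optical elemental and organic carbon, as EC/(1.8 × OC), correcting OC for adsorbed vapor with a quartz filter behind Teflon.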